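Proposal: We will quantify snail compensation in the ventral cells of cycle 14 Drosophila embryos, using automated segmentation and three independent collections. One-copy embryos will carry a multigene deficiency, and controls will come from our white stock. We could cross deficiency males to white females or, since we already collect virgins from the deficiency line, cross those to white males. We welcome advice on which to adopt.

Review: The deletion removes much more than its target. Such tools often impair something that the assay silently depends on, and the result is then misread. In yeast, GFP stripped of lysines to protect it from degradation actually accumulates poorly, possibly through misfolding, which makes it a misleading reporter of aggregation.

Your assay depends on equivalent eggs. Under the second option, only the one-copy group has mothers with reduced dosage across the interval. Such mothers can increase zygotic snail expression, probably by changing oogenesis, and you could report full compensation where it is only partial.

Please adopt the first option for the primary estimate, since both groups then have white mothers. Use your available virgins to run the second in parallel, because the parental effect must be measured for each deficiency. Give the one-copy to two-copy ratio for each direction, with bootstrap intervals on their difference, and state in advance that the paternal result takes priority.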